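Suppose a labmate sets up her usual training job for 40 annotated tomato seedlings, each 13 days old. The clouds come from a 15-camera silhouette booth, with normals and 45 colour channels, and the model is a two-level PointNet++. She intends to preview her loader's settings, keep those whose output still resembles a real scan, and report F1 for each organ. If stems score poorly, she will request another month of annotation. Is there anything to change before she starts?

Add coordinate jitter of 4-11% of plant height to the search, and let validation F1 replace the preview as the judge. On small sets of young tomato clouds like these, that range improves stem and leaf stalk F1 by roughly 0.15 over no augmentation. Her preview would reject it, since by 5% the positions alone no longer distinguish most organs. It would pass jitter of 1% or less, which barely helps, and she could then blame a shortage of labels for a score she can improve without any.

The revised job should centre each plant, scale its height from 0 to 1, and add independent Gaussian noise to each training point's coordinates. The standard deviations to cover are 0, 0.005, 0.01 to 0.09 in increments of 0.01, and 0.11. Each needs five runs, scored on validation plants that are separate from the test plants.

She should hold the annotation request, start the sweep at 0.08, and keep the setting with the best mean stem F1, expecting it to lie on a wide plateau from about 0.04.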